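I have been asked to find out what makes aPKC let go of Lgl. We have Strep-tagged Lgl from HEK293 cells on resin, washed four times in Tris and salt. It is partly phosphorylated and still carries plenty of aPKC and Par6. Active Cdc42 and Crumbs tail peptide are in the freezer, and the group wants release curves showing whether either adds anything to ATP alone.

First I need to think about what is in the active site. A kinase that has just transferred phosphate holds ADP, and four washes may have removed it. If the regulators help ADP leave, ATP entering an empty pocket will bypass them, and I will wrongly call them dispensable.

So I will put ADP back first. I will move the resin into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, then give half 10 µM ADP. I will lengthen loading until ATP-only release stops falling, and I must not wash afterward.

Each half gets buffer, 100 µM ATP, regulators, or both. The regulators are 1.4 µM Cdc42 with 100 µM GTPγS, and 100 µM Crumbs peptide, together and separately. I will sample over 15 minutes at 16 °C, normalizing aPKC to Lgl and time zero.

If loading suppresses release and regulators restore it, they promote disassembly of the ADP-loaded complex. Claiming faster exchange would require measuring ADP dissociation. If loading changes nothing, I will look for missing partners.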